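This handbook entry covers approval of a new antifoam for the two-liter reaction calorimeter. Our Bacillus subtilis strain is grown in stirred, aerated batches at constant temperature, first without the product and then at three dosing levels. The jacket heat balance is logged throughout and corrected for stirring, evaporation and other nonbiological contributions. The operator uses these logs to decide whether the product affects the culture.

Cumulative heat tracks biomass formed and nutrient consumed, in a stirred vessel as in an ampoule. It therefore lets you compare batches at matching metabolic stages.

1. Plot heat flow P against its running integral H. This removes differences in lag.

2. Mark consecutive phases by their peaks and shoulders, because an additive may spare the first and disturb a later one. Keep H running and do not sum phases. Omit transitions and late stress tails, which the model does not describe.

3. Model each phase as P = r0·H·(H0 − H)/(H0 − H + Hf), with maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. Separating r0 from Hf is essential, since their changes can cancel in an early doubling time. Add any appreciable inoculum's heat equivalent to the leading H.

4. Locate the peak (Hm, Pm), which reduces fitting to one scan. For s between 0.5 and 1, compute H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Minimize residuals, and repeat from nearby peak positions to allow for noise.

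5. Validate, because poor fits can mimic effects. Aim for a residual standard deviation under about 1.5% of peak power, check the first phase's starting slope against r0·H0/(H0 + Hf), and perturb the range and peak height. Distrust r0 and Hf near s = 0.5, and skip phases peaking before H0/2.

6. Calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. This compares matching phases at the nutrient level that half-saturates the control.

7. Plot y against x in dose order, since distance from (0.5, 0.5) shows effect strength. A vertical drop indicates reduced maximal rate, a path toward the origin reduced apparent affinity, a horizontal path compensation, and y above 0.5 stimulation.

8. Record both coordinates for all phases, labeling any IC50 by phase and quantity. Confirm with repeat batches, because transfer between laboratories is untested.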